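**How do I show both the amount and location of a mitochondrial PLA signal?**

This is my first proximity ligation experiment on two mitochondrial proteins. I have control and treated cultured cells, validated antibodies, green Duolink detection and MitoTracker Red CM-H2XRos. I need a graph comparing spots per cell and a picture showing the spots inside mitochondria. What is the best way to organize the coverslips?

**Best answer:** Make the graph and the picture from different coverslips, grown and assayed side by side. Leave MitoTracker off those you count, because adding it before fixation can cost you spots. Even identical staining may skew the comparison, as uptake varies with membrane potential. Load only the companion coverslips, and use them for overlays and mitochondrial content. Antibody staining is the better content measure if treatment affects potential. The loss is not well documented, but you can gauge yours by comparing both sets under the same imaging settings.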